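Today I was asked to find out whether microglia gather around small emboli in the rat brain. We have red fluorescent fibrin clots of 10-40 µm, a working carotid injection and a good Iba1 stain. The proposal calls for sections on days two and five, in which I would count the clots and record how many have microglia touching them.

I need to collect brains within hours of injection. In rats, clots this small can be undetectable by 24 hours, so day two could leave me nothing to score. Persistence for days is what mice show. The rat evidence is limited, so I will check our preparation at 0, 1, 3, 6 and 24 hours. I will mix in a small, known dose of green polystyrene beads to prove delivery. Contacts on day five will need a separate bead experiment, whose results I cannot assume hold for fibrin.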